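In partially purified, serum-free medium from HEK293T cells, acid treatment produces a signal in HEK293 SMAD3 reporter cells even when the producer cells received empty vector. Acid is used to activate the latent growth factors GDF8 and GDF11, so crediting the whole response to your expressed ligand can overestimate its activity. An untreated control misses this background because it appears only after acid.

The background resists GASP1, a selective antagonist of GDF8 and GDF11. Acid may activate a co-purified host ligand, or salt and residual pH changes may affect the reporter. In preparations of GDF8 and GDF8/GDF11 chimeras, GASP1 blocks most of the signal. Their relative activities are similar whether acid or the protease TLL2 activates them.

To check your preparation, make a mock by identically purifying medium from empty-vector cells, matching volumes and fractions. Bring the mock and buffer alone to pH 2.5 with HCl for one hour, then neutralize with NaOH. Assay both beside untreated mock at your sample's working dilution, reading after 18–24 hours.

If all stay at baseline, read your sample as usual. If the treated buffer signals, correct the neutralization or exchange the buffer, then repeat. If the mock signals but the buffer does not, the background depends on the medium. Assay activated sample and mock with and without 100 nM GASP1, confirming that it silences a comparable dose of pure mature ligand. This shows whether most of the signal is specific, but does not remove the background.

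If you need a corrected number, first try converting responses to concentrations on the matching mature ligand's standard curve. Calculate (concentration without GASP1 − concentration with GASP1) × dilution factor. The accuracy of this subtraction isn't established, so check that dilutions agree and that standard added to activated mock is recovered.

To avoid the acid background, transfect reporter cells with 50 ng of TLL2 plasmid per well of a 96-well plate. Add latent complex 24 hours later. Include mock, GASP1 and no-TLL2 controls. This activates latent GDF8 and the chimeras without the raised background, although activation isn't known to be complete.

Whether the background occurs with other cell lines, serum, highly purified complex or heat activation isn't established, so run the equivalent check there. Also check poorly expressed variants, which need more preparation per dose. Pure mature ligand assayed without activation can be read directly.

If background is too small to change your conclusion, keep using acid. Otherwise, switch to TLL2.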